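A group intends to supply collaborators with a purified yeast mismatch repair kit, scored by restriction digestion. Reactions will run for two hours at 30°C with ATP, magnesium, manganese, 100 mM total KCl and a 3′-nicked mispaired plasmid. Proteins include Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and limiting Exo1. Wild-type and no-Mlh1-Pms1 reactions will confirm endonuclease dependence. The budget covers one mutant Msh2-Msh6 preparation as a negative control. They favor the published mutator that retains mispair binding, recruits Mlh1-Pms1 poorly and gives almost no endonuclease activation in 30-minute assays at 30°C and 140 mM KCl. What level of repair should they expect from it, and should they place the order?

The mutant's near-zero activity comes from a 30-minute endonuclease assay at 140 mM KCl, whereas the kit measures completed repair after two hours at 100 mM. Since the protein still binds mispairs and recruits Mlh1-Pms1 poorly, its defect may be one of degree, and I need to ask what the kit's ingredients do to that weakness.

Potassium chloride sets the stringency of protein and DNA contacts. Lowering it can stabilize weak recruitment and lets Mlh1-Pms1 engage DNA with less help. Manganese supports the endonuclease but also makes it more permissive, particularly at lower salt, when RFC-loaded PCNA can stimulate incision with little dependence on Msh2-Msh6. The existing nick provides a loading site for that PCNA. Both conditions therefore tend to bypass the very step the mutant performs badly.

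Time works in the same direction. One suitable incision on the 5′ side of the mispair can be enough for excision and resynthesis, and repaired molecules accumulate for four times as long. Wild type may plateau while the mutant catches up. Limiting Exo1 does not protect the contrast, because it may make excision the slow step and hide differences in nicking. A mutant that binds mispairs may still stimulate Exo1, and polymerase δ can also repair by strand displacement.

The no-Mlh1-Pms1 reaction would establish that the endonuclease is needed, but says nothing about whether efficient recruitment is needed. Nor does the mutator phenotype settle it, since repair in cells must finish within a short window after replication. Raising the salt and shortening the reaction might restore discrimination, but would mean redeveloping the kit around its control.

I would expect substantial repair, plausibly approaching wild type, although these facts cannot give a percentage. They should not order this mutant. I would run the kit without Msh2-Msh6, which needs no new protein, and supply that as the negative control if repair is low. If repair stays high, they should reduce the manganese until it depends on Msh2-Msh6 before shipping.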